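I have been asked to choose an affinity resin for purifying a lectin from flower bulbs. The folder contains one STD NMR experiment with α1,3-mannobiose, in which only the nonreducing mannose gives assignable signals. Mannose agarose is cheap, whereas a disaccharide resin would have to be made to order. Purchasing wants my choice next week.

STD reports which nonexchangeable protons lie near the protein, and that is different from which sugars hold the ligand there. The second mannose might bind through hydroxyls, or at positions lost in the crowded ring region. Even a silent linkage proton would not clear it. If I drop that sugar and lose 1.4 kcal/mol, binding weakens about tenfold, and our lectin might run straight through the column.

So I need to test the shortened ligand before ordering. I will set up methyl α-mannoside, α1,6-mannobiose and the original disaccharide, each at 2 mM with 30 µM lectin, using 2 s saturation at 288 K.

Signals from all three would justify trying mannose agarose. So would losing only the isomer, which suggests a clash. Signals from the original alone would send me towards the α1,3 resin. If both disaccharides work but the glycoside fails, I probably need a second sugar in either linkage.

I cannot tell how common such hidden requirements are, and densely coated beads can rescue weak binding. I will check with a competition experiment and a small column before buying in bulk.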